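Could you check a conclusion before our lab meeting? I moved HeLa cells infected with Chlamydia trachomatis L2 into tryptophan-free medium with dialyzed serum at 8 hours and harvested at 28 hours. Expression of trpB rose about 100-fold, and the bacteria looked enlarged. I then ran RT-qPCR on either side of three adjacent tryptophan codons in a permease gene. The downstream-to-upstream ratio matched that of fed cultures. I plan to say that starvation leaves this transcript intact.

For now, say only that no polarity was detected under medium-only limitation. Withdrawal can induce trpRBA and persistence without causing downstream transcript loss even in ytgCR, possibly because host tryptophan keeps some tRNA charged.

Repeat with 120 µM indolmycin in tryptophan-free medium from 8 to 28 hours, alongside replete and tryptophan-free vehicle controls. Confirm with titrated interferon-gamma. Compare 2^(Ct5′ − Ct3′) across conditions, and trust a flat permease ratio only where ytgD:ytgA, your positive control for polarity, falls below its replete value. Evidence for this treatment difference is thin, so check it in those arms.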